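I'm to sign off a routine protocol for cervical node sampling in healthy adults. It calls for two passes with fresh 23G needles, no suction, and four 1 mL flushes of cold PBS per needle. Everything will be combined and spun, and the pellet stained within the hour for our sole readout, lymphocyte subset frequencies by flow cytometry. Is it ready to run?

Cell death during storage is the familiar objection, but staining within the hour answers it. I do notice that a minuscule harvest ends up in a lot of buffer. Anything dissolved becomes harder to detect with each added rinse, especially if the harvest is poor. For soluble node proteins, that would be a reason to keep the tubes apart and assay the second pass's first flush, which seems to be the richest.

That loss requires the thing measured to stay in the liquid, though. We're measuring only cells, and the centrifuge gathers them back from eight milliliters as it would from one. Each flush can only add cells to count, so pooling suits this job.

I'll approve it as written: combine the flushes from both passes, spin at 400 g for five minutes, resuspend the pellet, and stain.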